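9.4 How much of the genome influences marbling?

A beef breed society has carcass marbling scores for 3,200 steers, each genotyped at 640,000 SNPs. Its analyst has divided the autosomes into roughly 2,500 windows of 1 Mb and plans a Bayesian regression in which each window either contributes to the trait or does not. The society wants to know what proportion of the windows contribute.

With 200 SNPs per steer, direct estimation is unsafe. A model with one common SNP-effect variance may include almost every window, probably because dense windows can fit noise. Giving each window its own variance merely leaves the proportion near its starting value.

Instead, estimate the proportion from about 50,000 evenly spaced SNPs with a common variance. Thinning does not move the causal loci. Check that widely separated starts agree well below one, and that simulated traits return their known proportions. Then fix the proportion at its posterior mean and fit all 640,000 SNPs.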